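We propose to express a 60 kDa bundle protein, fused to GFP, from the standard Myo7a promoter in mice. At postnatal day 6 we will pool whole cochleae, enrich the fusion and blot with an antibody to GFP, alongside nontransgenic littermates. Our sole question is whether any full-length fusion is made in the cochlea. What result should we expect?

Review: The native protein might seem likely to confuse the blot, but an antibody to GFP will not recognise it.

More interesting is the pooling of cells that a tool may reach unevenly. This misleads when a conclusion is extended to members that were never reached. The standard Myo7a promoter follows only the canonical isoform, so it is strong in inner hair cells, weak in apical outer hair cells and essentially silent in basal ones, which apparently use another start site. A study of those basal cells would need a different promoter.

The applicants, however, ask only whether intact fusion is made at all. Silent cells cannot change the size of a protein made by their neighbours, and inner hair cells should supply it. If the fusion is intact, expect a band near 87 kDa that is absent from the littermates. I recommend keeping the promoter and running the blot as proposed.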